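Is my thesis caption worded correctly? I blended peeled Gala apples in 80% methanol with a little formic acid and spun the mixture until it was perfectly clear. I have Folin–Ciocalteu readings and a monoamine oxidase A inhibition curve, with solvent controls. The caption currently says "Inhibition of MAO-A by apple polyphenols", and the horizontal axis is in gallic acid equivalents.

For now, write "by apple extract". Even clear methanolic apple supernatants can carry plenty of thaumatin-like protein, and that protein fraction inhibits MAO-A too. Solvent controls won't reveal it.

Load the equivalent of 20–35 mg of flesh on a reducing 15% SDS gel and look for a Coomassie band around 33 kDa. Cultivar evidence is thin, so check your Gala. If the band appears, separate by non-denaturing gel filtration, collecting past one column volume for the sticky polyphenols. Assay crude extract, protein and band-free pools against matched blanks, remeasuring the pools' phenolics first.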